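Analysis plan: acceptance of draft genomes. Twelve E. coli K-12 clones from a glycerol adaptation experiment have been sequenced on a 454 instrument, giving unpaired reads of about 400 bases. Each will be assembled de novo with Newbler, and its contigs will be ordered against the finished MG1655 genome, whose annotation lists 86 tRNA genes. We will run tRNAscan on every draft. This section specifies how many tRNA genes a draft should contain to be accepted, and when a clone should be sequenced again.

We will centre the criterion on 46 tRNA genes, about half the reference count, with a provisional window of 39–53. Repeats longer than a read break contigs, and the repeated locus often disappears entirely. Tandem tRNA arrays are lost this way, as are most tRNAs in rRNA operons. A target of 86 would reject sound drafts, and so would a target that retained one copy of each repeated gene.

The remaining steps are as follows.

1. We will list the reference tRNAs in rRNA operons and in repetitive tandem arrays about 400 bases long or longer. Subtracting every listed gene from the total gives a cross-check on the target. It is approximate because a few survive.
2. We will refine that list by checking which loci coincide with our contig breaks.
3. Counts will refer to the ordered sequence only. This must be fixed in advance because ordering can discard short contigs that carry too few genes to be placed.
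4. We will scan MG1655 with identical tRNAscan settings, so that annotation differences are not mistaken for assembly losses.
5. We will process several trusted assemblies identically and recentre the window on their median. The starting window is not a validated threshold, and it applies to one strain background and one pipeline.
6. Any outlier will be aligned to MG1655 before resequencing is considered. Losses at repeat breaks shared by the clones will be accepted. An isolated tRNA missing from unique sequence will be investigated.

Depth will be assessed from coverage and contig number. A low tRNA count will not trigger another run, because additional reads of the same length cannot span the repeats. Normal total length and coding gene counts will not be taken as evidence of complete tRNA recovery. If we change assembler or adopt paired reads, we will recalibrate.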